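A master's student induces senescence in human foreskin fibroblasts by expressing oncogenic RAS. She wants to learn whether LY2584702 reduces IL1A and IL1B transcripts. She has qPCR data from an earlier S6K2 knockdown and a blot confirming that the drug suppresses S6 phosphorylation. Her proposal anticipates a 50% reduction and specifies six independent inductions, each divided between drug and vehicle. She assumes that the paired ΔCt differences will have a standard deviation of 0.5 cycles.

Her cytokine data come from knockdown, while her only drug data concern phospho-S6.

Question 1. Why do these not justify expecting 50%?

Answer. The two readouts come apart in RAS-induced senescence. Removing S6K1 or S6K2 reduces cytokines but leaves phospho-S6 almost unchanged. LY2584702 blocks the phosphorylation but has little effect on IL1A and IL1B. Her blot establishes only that the drug is active.

Question 2. How many inductions should she plan?

Answer. A 20% reduction is a more defensible guess, giving δ = −log2(0.8) = 0.32 cycles. With s = 0.5, the formula 9.5(s/δ)² + 3 calls for about 27 pairs at 80% power and two-sided α = 0.025 per gene. Because the weak response is documented in just one fibroblast model, she should pilot the drug in her own cells.

Question 3. What could she conclude if six inductions showed no significant change?

Answer. Provided that Torin1 and combined S6K1/2 knockdown controls worked, her confidence interval might credibly exclude a large drug effect. She could not conclude that the drug does nothing or that S6K is unnecessary.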